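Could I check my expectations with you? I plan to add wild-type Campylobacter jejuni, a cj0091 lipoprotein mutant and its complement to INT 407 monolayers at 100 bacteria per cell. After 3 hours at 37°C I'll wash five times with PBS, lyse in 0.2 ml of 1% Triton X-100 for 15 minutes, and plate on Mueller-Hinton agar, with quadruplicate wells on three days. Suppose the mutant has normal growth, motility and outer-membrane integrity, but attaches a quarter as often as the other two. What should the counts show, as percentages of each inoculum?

What you plate is everything that stays with the monolayer, so it includes internalised bacteria as well as attached ones. Invaders are usually a small minority, though, and they have to attach first, so they shouldn't blur the comparison.

The step I'd pause over is the Triton, since a lipoprotein mutant with a fragile envelope could die during lysis and look like a poor adherer. That would need it to lose about three quarters of its viability relative to wild type in 15 minutes, and with normal outer-membrane integrity there's little reason to expect that. Growth and motility are matched too, so all three strains should multiply and reach the cells similarly. Dividing by each plated inoculum takes care of small dosing differences.

The absolute recovery depends on your strain and washing, and very roughly might be a few tenths of a percent to a few percent. Wild type and complement should be about equal, with the mutant at a quarter of their value: if they give 1%, expect about 0.25%.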